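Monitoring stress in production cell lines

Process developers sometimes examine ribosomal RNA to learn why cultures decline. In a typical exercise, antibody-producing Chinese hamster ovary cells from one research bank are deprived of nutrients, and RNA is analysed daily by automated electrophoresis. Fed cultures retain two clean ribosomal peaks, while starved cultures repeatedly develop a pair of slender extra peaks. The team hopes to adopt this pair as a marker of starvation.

A useful marker must belong to the stress response of uncontaminated cells. Many lethal stresses are associated with rRNA disruption, which typically appears as widely dispersed fragments. Mycoplasma can reshape that response into a few neat bands. A marker based on the slender pair might consequently fail in a clean bioreactor, while real damage is dismissed as smearing.

Validation therefore begins with Mycoplasma PCR of the sampled cultures. Neither consistency within one bank nor intact RNA from fed cells answers this question. After a positive result, rerun the starvation with a clean bank or cured, retested cells. Replacement of the pair by dispersed signal implicates infection. Evidence for this effect comes from limited work with drug treatment, so its relevance to starved hamster cells needs this direct check. A pair retained in clean cells may reflect specific cleavage, for example during apoptosis.

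For routine monitoring, sum all abnormal area, including smears, within fixed boundaries. Divide by the combined 28S and 18S areas and normalize to fed controls. Measure survival separately, because cells can die with little disruption.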